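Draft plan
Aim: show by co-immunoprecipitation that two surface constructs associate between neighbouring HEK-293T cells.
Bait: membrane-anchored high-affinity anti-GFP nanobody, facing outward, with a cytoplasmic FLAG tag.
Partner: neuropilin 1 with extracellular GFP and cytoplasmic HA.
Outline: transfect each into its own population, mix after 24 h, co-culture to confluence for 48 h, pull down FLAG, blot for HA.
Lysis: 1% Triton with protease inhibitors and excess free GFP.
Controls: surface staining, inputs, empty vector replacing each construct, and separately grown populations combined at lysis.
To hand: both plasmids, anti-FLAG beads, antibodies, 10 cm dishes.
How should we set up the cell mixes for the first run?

At 24 hours, each population is lifted from its dish carrying a construct on its surface. Trypsin could clip the exposed domains, but the cells then have two days to replace them, and surface staining will show whether they have. Could plasmid travel across and put both proteins in one cell? After a day in medium, leftover transfection complexes have lost much of their activity, and ordinary rinsing and pelleting remove most of what remains outside the cells.

Once plated, a bait cell needs a partner cell beside it. Equal numbers give the most mixed contacts, and growth to confluence supplies those contacts even though division produces small patches of siblings. Harvest falls 72 hours after transfection, when 293T cells generally still express well. Some bound pairs may be pulled into one cell and degraded, which could lower the yield, but those pairs would still have formed between neighbours.

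Then Triton dissolves the membranes, and every unoccupied nanobody can suddenly reach every GFP-tagged neuropilin. This is the obvious route to a misleading band. However, the excess free GFP arrives with the detergent and occupies those sites, while the populations combined at lysis measure whatever escapes the block.

Would that same GFP strip away the real complexes during the bead incubation? It can only take a site after the partner has left, and a high-affinity nanobody releases slowly in the cold. Some loss is possible, but a normal pull-down should retain a useful fraction. Neuropilin sticking directly to the beads would appear in the mix lacking bait, so that is covered too.

Go ahead with the draft, using 1:1 mixes in 10 cm dishes seeded at roughly a quarter of confluence. Set up bait cells with partner cells, bait cells with empty-vector cells, and empty-vector cells with partner cells. For the fourth sample, grow bait and partner cells separately for the same time and combine them in the GFP-containing lysis buffer, matching the cell numbers of the co-culture.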